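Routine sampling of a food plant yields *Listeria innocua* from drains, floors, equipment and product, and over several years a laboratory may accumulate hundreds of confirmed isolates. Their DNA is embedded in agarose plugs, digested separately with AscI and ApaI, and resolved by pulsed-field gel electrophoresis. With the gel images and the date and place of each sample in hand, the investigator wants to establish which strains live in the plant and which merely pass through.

Some *L. innocua* clones give clear AscI patterns but no usable ApaI pattern. Because failure follows the clone, requiring both profiles, as is customary for *L. monocytogenes*, deletes whole strains. If these are dominant residents, most of a collection can vanish, making persistence look shorter and diversity higher. The evidence comes from few plants, so measure your own failure rate. Methylation is a plausible but untested cause, and the repeat limit below is a practical suggestion.

1. Keep every confirmed isolate with an acceptable AscI pattern. This step matters most. Cluster on AscI alone with Dice similarity, UPGMA and 1.5% position tolerance, and group indistinguishable patterns.
2. Repeat a failed ApaI digest once from a fresh plug, beside a control known to cut with ApaI. The XbaI-digested size standard cannot serve this purpose. If the control fails, fix the run. If both enzymes fail, suspect the plug.
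3. If ApaI fails again while the control works and the same plug cuts with AscI, record "ApaI non-typeable" and stop repeating.
4. Define each pulsotype as the AscI pattern plus the ApaI pattern or non-typeable status. Keep "not tested" separate, and check that the software retains isolates without ApaI bands. Flag typeable and non-typeable isolates sharing an AscI pattern as possibly related.
5. Since shared failure does not prove identity, examine representatives from different plants and dates by multilocus sequence typing or genome sequencing. Sequence types can discriminate less than AscI, whereas genomes resolve more finely.
6. Judge persistence within each plant against a preset threshold, such as recurrence over at least six months. Mark single-enzyme calls, and remember that reintroduction also causes recurrence.

Finally, tabulate failures by AscI type and run. Those following a type suggest a strain property, and those following a run suggest a technical fault. Compare your persistence list with an AscI-only list, and explain every missing type. Where both enzymes work, ordinary two-enzyme pulsotypes remain appropriate.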